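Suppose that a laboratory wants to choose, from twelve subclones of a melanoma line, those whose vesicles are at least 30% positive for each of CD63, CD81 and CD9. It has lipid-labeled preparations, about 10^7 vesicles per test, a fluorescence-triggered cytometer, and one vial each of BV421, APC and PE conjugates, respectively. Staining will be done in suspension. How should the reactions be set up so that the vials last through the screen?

A limited reagent supply invites shrinking the reaction, on the argument that probe molecules will still far outnumber their targets. Yet numerical excess does not establish complete labeling, and an economy that is harmless for one target can hide much of another. In a screen with a fixed cutoff, that means false rejections. Here a suitable subclone could be discarded for lacking CD63.

With 10^7 melanoma vesicles and 10 µg/mL antibody, CD63 positivity can drop roughly fourfold on going from 100 to 25 µL. CD81 and CD9 do not drop. The difference is unexplained, and a doubled concentration may not repair it, so each marker needs its own conditions.

Start CD63 at 10 µg/mL in 100 µL. Use 25 µL for CD81 at 5 µg/mL and CD9 at 2.5 µg/mL, incubating all for 45 minutes at room temperature. On one preparation, test each antibody in both volumes, crossing 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles against matched isotypes. Screen with the cheapest condition whose percentage cannot be improved by more antibody, more volume or fewer vesicles.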